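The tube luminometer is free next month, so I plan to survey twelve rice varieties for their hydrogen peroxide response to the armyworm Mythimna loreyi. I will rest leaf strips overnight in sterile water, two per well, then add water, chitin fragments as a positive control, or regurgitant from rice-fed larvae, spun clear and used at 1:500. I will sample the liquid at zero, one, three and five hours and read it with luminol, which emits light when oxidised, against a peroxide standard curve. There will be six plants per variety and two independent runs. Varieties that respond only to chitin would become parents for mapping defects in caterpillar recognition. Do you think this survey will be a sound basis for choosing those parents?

A variety would be chosen for giving no light with regurgitant, so what besides failed recognition could keep that sample dark? Damaged strips or a weak oxidase could, but either would also spoil the chitin response. The overnight rest and water wells deal with the cutting response, while six plants and two runs should expose sporadic failures.

Could the sampling miss a burst? Peroxide can rise and fall within an hour, although three later readings give reasonable coverage of a sustained response. Much depends on how long it survives in the liquid, which makes me wonder what the regurgitant itself does to it.

Regurgitant is gut fluid mixed with digested leaf, and it can carry catalase, peroxidases and antioxidants. Spinning leaves these soluble components behind. Is 1:500 enough to make them harmless? An antioxidant at one millimolar would fall to two micromolar, which could still dim a small signal, but it would be used up. An enzyme keeps working. Catalase has a rate constant near ten million per molar per second, so even ten nanomolar in the neat fluid, diluted to twenty picomolar, would halve the peroxide in about an hour. I don't know the actual concentration, but dilution clearly offers no guarantee over five hours.

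Would the controls reveal that loss? Neither the chitin wells nor an ordinary standard curve contains regurgitant, so both would look normal. And although every variety receives the same fluid, modest responders could sink to background while strong ones remain visible. That would produce exactly the chitin-only pattern being sought, in plants that recognise the caterpillar perfectly well.

I would not choose parents from the survey as it stands. Interference is uncertain, but plausible enough to test before committing to crosses. First add known peroxide, at leaf-response concentrations, to leaf-free wells containing water or 1:500 regurgitant, and follow recovery over the same five hours. If regurgitant lowers recovery, screen with a fraction that passes this test and still stimulates a responsive variety.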